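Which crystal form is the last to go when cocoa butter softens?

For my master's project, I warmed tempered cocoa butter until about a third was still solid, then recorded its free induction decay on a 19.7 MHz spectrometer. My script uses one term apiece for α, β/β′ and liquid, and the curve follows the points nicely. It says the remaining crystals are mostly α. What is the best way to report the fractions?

Accepted answer: Don't report them yet. α melts first, so it should hardly be the survivor. Your α term is probably covering for a β/β′ term that is too rigid, and a good-looking fit won't reveal that.

Repeat the run, appending CPMG echoes to about 100 µs of FID until the liquid has decayed. Then replace your three terms with fixed grids.

Keep α narrow, with 20 linearly spaced Gaussians exp[−½(t/T)²] at 11–13 µs. Describe β/β′ with 40 linearly spaced terms exp[−½(Bt)²]·sin(At)/(At), for A = 0.145–0.190 rad/µs. Hold B at whatever best fits your unmelted tempered butter, likely 0.060–0.067 µs⁻¹. Then add three sets of 100 log-spaced exponentials: 17–45 µs also counts as β/β′, 50 µs–2 ms is semisolid, and 2 ms–1.2 s is liquid.

Get the amplitudes by non-negative least squares and report each class as a percentage of their sum. Expect most of your α to disappear, though a few percent can linger falsely. You can't separate β from β′ this way, and the supporting evidence is slim, so get a diffraction pattern at that temperature.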